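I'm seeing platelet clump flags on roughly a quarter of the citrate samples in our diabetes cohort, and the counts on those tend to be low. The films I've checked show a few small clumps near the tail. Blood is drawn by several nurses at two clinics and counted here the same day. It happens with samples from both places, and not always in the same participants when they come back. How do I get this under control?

The likeliest cause is clumping while the citrate tubes wait to be counted, since same-day analysis can still mean several hours. I'd add a K2 EDTA tube for the count, which is much more stable, and keep citrate for assays that need it.

- Delay or cooling in transit comes first. Transport tubes at room temperature, away from cold packs. If the count must come from citrate, aim for within an hour and multiply by 1.11 for dilution.
- Check whether tubes wait on a mixer, because even gentle continuous rotation adds to clumping in citrate. Keep them upright and still, inverting only at collection and just before counting.
- Slow draws and late mixing come next. Agree on one method at both clinics, with a 21 gauge needle, a tourniquet for under a minute, a discard tube first, filling to the mark and three or four immediate gentle inversions.

To distinguish them, take paired citrate and EDTA tubes from about 15 participants near the analyzer, and count immediately and at one, two and four hours. If you use a mixer, leave a second citrate tube on it for comparison. Clumps that develop over time implicate delay or agitation, while clumps present from the start implicate the draw. Also log the nurse, draw difficulty and time to analysis for routine samples.

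Treat counts with confirmed clumps as unreliable and redraw where possible, because even small clumps can lower them. If someone clumps in both anticoagulants, try a magnesium sulfate tube, also kept still. Record when you switch to EDTA, and check clump-free pairs before pooling old and new results.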